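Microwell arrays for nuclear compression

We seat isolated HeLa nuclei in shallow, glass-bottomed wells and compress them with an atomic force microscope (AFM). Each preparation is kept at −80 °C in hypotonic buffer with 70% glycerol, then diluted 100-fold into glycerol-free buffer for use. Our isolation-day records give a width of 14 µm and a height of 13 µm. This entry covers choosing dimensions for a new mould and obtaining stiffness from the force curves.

1. Draft the mould for thawed nuclei, because they can stay shrunken after the glycerol is diluted. Multiply fresh width by 0.74 and height by 0.67, giving about 10.4 and 8.7 µm. Add clearance afterwards. Wells based on the records could leave nuclei loose and below the rim.
2. Confirm before ordering, since these factors rest on limited evidence. Split a preparation and measure at least 20 fresh and 20 thawed nuclei on glass in the final buffer. Repeat at your working delay to detect recovery.
3. Record both dimensions, because adhesion flattens nuclei. Width is the mean of the long and short optical axes. Height is the difference between AFM contact positions on the nucleus and nearby glass.
4. Cover the thawed size range, as one well diameter may not fit all.
5. Fit curves with an adhesive two-plate model, using each nucleus's half-width R, height h and contact radius √(R(2R − h)), because geometry affects the modulus.
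6. Compare stiffness at matched storage, indentation and frequency, and plot it against size, since shrinkage may raise apparent stiffness.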